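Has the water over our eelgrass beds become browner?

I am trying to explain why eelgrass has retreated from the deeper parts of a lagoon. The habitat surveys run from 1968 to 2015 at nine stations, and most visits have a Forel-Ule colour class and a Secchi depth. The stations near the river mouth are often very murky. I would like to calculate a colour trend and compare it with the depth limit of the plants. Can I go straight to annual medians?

The Forel-Ule scale consists of two sets, Forel (1-11, blue to green) and Ule (12-21, yellowish to brown), and older crews may have carried only the first without saying so. Their brown water became 11 or less, or a blank. Medians would then show browning when the second set arrived.

Before removing outliers, do the following.

1. Select visits with Secchi depths of about 2 m or less, adjusting this rough cutoff to where Ule classes are common in known full-scale years.
2. For each year, count readings of 12 or more, readings at 11 and blanks.
3. Compare the first count with n × p, where n is that year's number of turbid visits and p is the share of comparable visits reaching 12 in full-scale years.
4. Treat almost none, where many are expected, as probably capped. Excess 11s or blanks add support.
5. Exclude capped periods entirely, starting your trend where Ule classes appear consistently.

This approach has had little testing, and green blooms can be murky without reaching 12. Check whether the ceiling lifts everywhere at once at matched Secchi depth, station and season.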